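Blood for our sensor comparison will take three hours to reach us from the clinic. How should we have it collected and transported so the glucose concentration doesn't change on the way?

Have it drawn into tubes containing citrate buffer, sodium fluoride and EDTA. The acidification stops glycolysis almost immediately, so glucose stays stable well beyond three hours at room temperature. Untreated blood loses roughly 5 to 7% per hour, and ordinary grey-top fluoride tubes still allow a substantial loss during the first hour or two.

1. Ask specifically for citrate-buffered fluoride tubes, as blue-top coagulation tubes are not equivalent. Dry additive is simplest, because liquid versions need the manufacturer's dilution correction.

2. Have the clinic fill each tube to the mark, invert it gently about ten times and record the collection time.

3. Transport the tubes upright in an insulated box, in leakproof secondary packaging with absorbent material, following your local rules for clinical specimens. Avoid heat and freezing.

4. On arrival, mix gently if you need whole blood, or centrifuge at about 1,500 to 2,000 g for ten minutes for plasma. Measure with the sensor and reference method at nearly the same time.

Test the additives on your sensor beforehand, using the same glucose standard with and without them. The low pH can affect enzyme strips, and citrate and EDTA can interfere with metal-based electrodes.

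If they interfere and plasma is acceptable, use lithium heparin tubes and have the clinic centrifuge immediately, transfer the plasma to a clean tube and send it at 2 to 8 °C. This is the best option whenever the clinic can manage it and you don't need cells.

If you need whole blood without inhibitors, put heparin tubes straight into an ice and water slurry. That slows the loss greatly, although it won't quite stop it over three hours. Bring them to room temperature and mix just before testing.

Whichever you choose, compare against a reference measurement made on arrival, so that any transport loss affects both methods equally. Keep the sample type consistent too, since plasma glucose runs about 11% higher than whole blood glucose.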